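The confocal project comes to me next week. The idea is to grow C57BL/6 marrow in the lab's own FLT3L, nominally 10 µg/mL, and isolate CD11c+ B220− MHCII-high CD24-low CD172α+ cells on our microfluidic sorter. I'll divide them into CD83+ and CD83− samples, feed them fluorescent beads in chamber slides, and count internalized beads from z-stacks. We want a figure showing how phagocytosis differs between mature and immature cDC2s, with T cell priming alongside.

I should select CD115− CX3CR1− cells first, and only then divide by CD83. In cultures like ours, about half of the starting gate can be CD115+ CX3CR1+ DC precursors. They're CD83−, so they would land in my "immature" chamber. They also take up more beads than cDC2s and prime naive T cells poorly, so I could end up attributing their behaviour to immature cDC2s. Counting cells individually under a microscope won't correct a mislabelled sample, and a Zbtb46 stain won't help, since the precursors express it too.

The pattern rests on one lab's cultures, so I'll begin by staining an unstimulated well of ours on day 8–9. If double-positive cells are scarce and both antibodies work on fresh marrow monocytes, the original gate will do. Otherwise, my procedure is as follows.

1. I'll harvest on day 8–10 and set aside the cells for imaging. The portion for priming gets 100 µg/mL ovalbumin for 30 minutes at 37°C, followed by a wash.
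2. Working at 4°C, I'll give both portions 20 minutes of Fc block and 30 minutes with the full panel, including CD115, CX3CR1 and CD83. Each of those three needs a fluorescence-minus-one control.
3. I'll gate live CD11c+ B220− MHCII-high CD24-low/negative CD172α+ cells and save the subset frequencies for every culture.
4. I'll collect double-negative CD83+ cells, double-negative CD83− cells and double-positive cells, plus some of the unsplit gate for reference.
5. Each imaging sample gets the same bead dose and incubation time, and I'll count only beads lying inside the cell in the z-stack.
6. I'll titrate each pulsed fraction against 25,000 labelled naive OT-II cells for three to five days, measuring both T cell division and survival of the sorted cells.

For the figure, I'll base the mature versus immature comparison on the two double-negative fractions and give the precursors a panel of their own.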